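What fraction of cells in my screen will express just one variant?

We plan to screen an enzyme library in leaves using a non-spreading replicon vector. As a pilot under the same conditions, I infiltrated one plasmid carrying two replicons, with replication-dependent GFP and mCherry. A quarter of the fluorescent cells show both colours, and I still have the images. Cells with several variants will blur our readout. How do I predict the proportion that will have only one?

You need the mean founder number, λ, and that quarter gives only its lower bound. Linked replicons are delivered equally, but one may start replication much less often. This reduces double positives and makes single occupancy look more common than it is.

Rescore each leaf for green-only (G), red-only (R) and double (B) cells. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G), then add them to get λ. Among expressing cells, the fraction with exactly one founder is λ/(exp(λ) − 1). That is your answer if each founder is an independent draw from a diverse library.

The difference could change your plans. Assuming equal shares gives λ = 4 artanh(0.25) = 1.02, so about 57% of expressing cells would be clean. But suppose your split were G = 50, R = 700 and B = 250. The same quarter now gives λ = 2.1, and only 29% are clean.

Bootstrap whole leaves for an interval. The prediction assumes independent Poisson founding, so check it with the reporters on separate plasmids, as your variants will be.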